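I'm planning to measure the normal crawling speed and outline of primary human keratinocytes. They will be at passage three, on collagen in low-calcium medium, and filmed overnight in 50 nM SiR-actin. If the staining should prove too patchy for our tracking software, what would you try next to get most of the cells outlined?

Before strengthening the stain, notice that it binds the motor of the movement you want to describe. Aids to measurement often act on living targets without killing them, and when every sample gets the aid, nothing looks out of place. Bafilomycin, a drug used to gauge cellular recycling, itself switches on an early recycling signal, probably through reactive oxygen, so even fed controls cease to represent rest.

Your equivalent would be well-labelled cells with altered edges, reported as normal keratinocytes. Blebs should lower circularity, though I can't say how speed would change.

In HeLa cells, SiR-actin can cause blebs and aggregates at 100 nM over six hours, probably by holding filaments too stable, and adding verapamil to improve labelling can cause blebs within an hour. Cell types differ, so for yours this is only a suspicion. I would next try SiR-XActin, which binds more weakly and labels HeLa evenly without those problems. Test 0.5 and 1 µM, added two hours ahead, with neither verapamil nor washing. Run the pilot overnight beside solvent-only cells, and take the lowest dose that outlines most cells while leaving speed, circularity and blebbing unchanged in transmitted light.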